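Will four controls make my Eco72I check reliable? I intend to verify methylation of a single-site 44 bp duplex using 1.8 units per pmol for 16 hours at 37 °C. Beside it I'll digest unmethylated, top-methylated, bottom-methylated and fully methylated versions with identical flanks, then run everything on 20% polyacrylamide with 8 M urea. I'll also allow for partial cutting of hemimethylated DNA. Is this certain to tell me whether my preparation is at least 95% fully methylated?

It will distinguish the three methylation levels in your controls, and it gives you a sound acceptance test. With short duplexes at that dose and time, no methylation means complete cleavage, a methyl group on either strand means partial cleavage, and methyl groups on both mean almost complete resistance.

For your sample you get a range, so a clear verdict isn't guaranteed. The same product band could come from a little unmethylated DNA or a larger amount of hemimethylated DNA, which is why simply counting survivors falls short.

Check that the unmethylated lane has no full-length material. Then call the sample's cut fraction C and the hemimethylated controls' cut fraction h, taking the smaller value if they differ. The incompletely methylated share is between C and C/h. Use your own h, because "about half" is only a rough expectation.

If h were 0.4, then 1% cutting would mean 1% to 2.5%, which passes. Cutting of 3% would mean 3% to 7.5%, which straddles your limit. Go ahead as planned, and accept the preparation only when C/h is 0.05 or less.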